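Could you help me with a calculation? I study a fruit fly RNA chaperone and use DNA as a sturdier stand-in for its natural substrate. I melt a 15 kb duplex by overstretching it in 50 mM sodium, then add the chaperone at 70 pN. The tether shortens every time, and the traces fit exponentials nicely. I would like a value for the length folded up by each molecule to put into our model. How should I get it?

You will need another substrate first. Your melted DNA probably retains a slack second strand. If the chaperone links it to the taut one, each bears 35 pN and stretches less, which looks just like folding.

Today, evaluate x(70) − x(35), with x(F) = L[coth(2pF/kT) − kT/(2pF)](1 + F/S). Until you have your own single-strand fit, use L = 0.565 nm/nt, p = 0.72 nm, S = 800 pN and kT = 4.11 pN·nm. You will get nearly 0.05 nm/nt. If your signal is similar, suspect coupling first. If it is smaller, partial coupling could still explain it.

I cannot tell whether your chaperone bridges strands, so test it. Put both bead attachments on one strand, remove the other with exonuclease, confirm the expected bare curve, and repeat at 70 pN in your usual buffer. If the signal largely vanishes although binding and washout indicate good occupancy, it required both strands.

Take your model's lengths from that tether across several forces. Your existing rates may still be useful, but even matching rates would not validate the old amplitudes.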